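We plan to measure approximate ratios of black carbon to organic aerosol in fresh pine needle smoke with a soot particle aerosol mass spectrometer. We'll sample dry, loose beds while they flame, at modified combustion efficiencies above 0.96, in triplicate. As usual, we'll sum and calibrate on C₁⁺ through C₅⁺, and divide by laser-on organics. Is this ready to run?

Whenever a method puts a lot of energy into a sample, I ask whether it could make new species along the way. Heated radiolabeling under basic conditions, for instance, can turn some of an amino acid ester into its mirror image. Your instrument's counterpart is its laser, which probably chars organic matter into extra refractory carbon.

For that to dominate, there must be abundant organic material and very little real soot. Smoldering smoke, at efficiencies near 0.8, meets this condition. There, C₅⁺ and larger clusters can make up about 90% of the cluster signal, and the sum has to stop at C₄⁺.

You are sampling only flames. In that smoke the larger clusters are a minority, and even the full sum agrees reasonably with thermal-optical filter measurements. Your five-ion sum will give the approximate ratios you want, so run the plan as written.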